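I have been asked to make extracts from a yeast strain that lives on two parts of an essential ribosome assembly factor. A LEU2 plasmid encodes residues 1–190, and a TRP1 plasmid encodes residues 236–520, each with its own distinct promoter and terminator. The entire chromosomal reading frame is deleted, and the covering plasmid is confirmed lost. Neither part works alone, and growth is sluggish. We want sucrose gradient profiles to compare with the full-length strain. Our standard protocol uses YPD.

Residues 191–235 are encoded on neither plasmid, so these constructs have a gap between them and share no coding segment. With the chromosomal copy and covering plasmid gone, that missing sequence is nowhere in the cell.

I would worry if the parts overlapped. Recombination could then regenerate the complete gene, and faster revertants could spread in rich medium and hide the defect. That situation calls for selection of both markers in every culture. Here there is no overlap to recombine through and no template for the full-length protein. Cells that drop either plasmid lose an essential part and stop growing, so I will follow our YPD protocol.

I will start both strains from fresh colonies at 30°C and measure their doubling times in YPD. Each main culture needs its doubling time multiplied by log2(target OD/starting OD), so I will inoculate the slow strain earlier. I will harvest both at the same logarithmic density, load equal A260 units on the gradients and compare subunit ratios across independent cultures.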